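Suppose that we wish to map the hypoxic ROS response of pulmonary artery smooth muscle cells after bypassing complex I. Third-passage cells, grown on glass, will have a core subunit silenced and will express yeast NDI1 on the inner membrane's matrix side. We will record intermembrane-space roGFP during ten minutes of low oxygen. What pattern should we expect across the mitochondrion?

Begin by noting that one compartment is being asked to speak for two, after the machinery has been changed. The level of a reactive product in any compartment reflects several competing sources. Installing a different enzyme can tip that balance locally, even while a neighboring space behaves as before.

Here the unobserved space is the matrix, and it is tempting to fill it in from the behavior of unmodified cells. In mouse carotid body glomus cells, that gives the wrong sign. Hypoxia normally lowers their matrix ROS, but raises it when NDI1 is expressed, even with complex I intact. The likely reason is that reduced ubiquinone builds up, stalling NDI1 until its electron leak outweighs the decline in other sources. Glomus mitochondria are unusually sensitive to oxygen, however, so the direction in muscle remains open.

An ordinary intermembrane trace therefore cannot complete the map. We must measure where the new enzyme faces. Prepare control and silenced cultures, each with and without NDI1, and express matrix roGFP as their only green protein. Record continuously, calculate background-subtracted R = F400/F484, and take ΔR as the hypoxic value minus baseline. After recovery, test the probe with 0.1 mM hydrogen peroxide. If muscle behaves like glomus cells, ΔR should be positive in both NDI1 groups and negative in the other two.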